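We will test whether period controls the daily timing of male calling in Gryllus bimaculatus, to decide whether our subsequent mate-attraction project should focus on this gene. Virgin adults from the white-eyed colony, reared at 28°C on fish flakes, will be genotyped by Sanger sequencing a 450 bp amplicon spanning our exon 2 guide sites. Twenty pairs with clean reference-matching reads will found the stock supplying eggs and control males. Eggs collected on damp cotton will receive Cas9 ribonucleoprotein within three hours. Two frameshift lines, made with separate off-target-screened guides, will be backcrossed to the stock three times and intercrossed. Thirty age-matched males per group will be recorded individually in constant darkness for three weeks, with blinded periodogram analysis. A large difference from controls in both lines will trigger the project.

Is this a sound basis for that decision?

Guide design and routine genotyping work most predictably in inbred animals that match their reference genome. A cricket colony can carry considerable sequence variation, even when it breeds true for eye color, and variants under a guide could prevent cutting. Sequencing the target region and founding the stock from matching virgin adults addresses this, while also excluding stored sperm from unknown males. But when does a matching read prove that both copies are normal? It does so only if both amplify. Substitutions and small indels between the primers give mixed traces, whereas a deletion removing a primer site leaves a clean read from the other chromosome.

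Whether this strain has such an allele cannot be worked out from the design. Limited experimental evidence from white-eyed crickets indicates that they can carry a period deletion covering exon 2 and much of the gene, leaving homozygotes arrhythmic or with weak, very long rhythms. How widely it occurs is unknown. Founders with verified copy number would be safe from it, but these have only an amplicon read. If carriers breed together, some controls could lack period function and weaken the contrast. Even one carrier could pass on a deletion that makes a single edited copy look homozygous.

The design therefore needs one addition. Measure exon 2 by quantitative PCR against a single-copy autosomal gene in both sexes, reject animals near a ratio of 0.5, and form all twenty pairs from those near 1.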